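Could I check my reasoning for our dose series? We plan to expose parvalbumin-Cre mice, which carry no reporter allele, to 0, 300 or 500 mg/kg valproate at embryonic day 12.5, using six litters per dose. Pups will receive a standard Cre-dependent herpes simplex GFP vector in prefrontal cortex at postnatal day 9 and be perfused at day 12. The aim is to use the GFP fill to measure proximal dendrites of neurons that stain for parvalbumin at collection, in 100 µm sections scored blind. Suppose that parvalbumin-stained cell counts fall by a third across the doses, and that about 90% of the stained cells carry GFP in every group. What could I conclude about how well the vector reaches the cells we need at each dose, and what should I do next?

My first worry is the denominator. If I start with 100 stained cells in controls, 0.9 × 100 = 90 are filled, while at the top dose about 0.9 × 67 = 60 are. The missing third could have died, or could be alive with too little parvalbumin to stain. Because Cre depends on the same promoter, such cells might lack GFP too, so a steady 90% cannot show equal reach across the whole lineage.

But is the lineage what you need? Your stated target is neurons that stain at collection, and those are exactly the cells in which you measured coverage. Only about one in ten is missed at each dose. A reporter allele would not improve that measurement, and it would also depend on the parvalbumin promoter.

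I would ordinarily wonder whether prefrontal Cre is active this early, or whether three days allows enough expression. Herpes vectors express within about a day, though, and the supposed 90% answers both doubts. Any GFP in unstained cells is harmless to cell selection, since staining decides inclusion. Sections of 100 µm will cut some dendrites, but that matters much less for proximal segments than for whole arbors.

Could the unfilled tenth be unusual? Even if their dendrites differed by an assumed 30%, omitting them would shift a group mean by only about 0.1 × 30% = 3%, and any shift shared across doses would largely cancel.

So I would conclude, with good confidence, that the vector reaches the cells you need about equally well at every dose, and I would go on to the blind dendrite measurements, with litter as the unit of analysis. My one precaution is to describe the results as applying to neurons that are parvalbumin-positive at day 12, since a dose difference could reflect which cells stain as well as how their dendrites grew.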